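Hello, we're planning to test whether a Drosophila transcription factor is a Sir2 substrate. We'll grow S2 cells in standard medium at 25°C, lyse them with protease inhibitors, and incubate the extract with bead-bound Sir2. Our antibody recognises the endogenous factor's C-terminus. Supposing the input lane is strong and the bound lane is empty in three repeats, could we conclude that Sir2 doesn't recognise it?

Hello, consider the history of the protein you'd be offering. It comes from cells containing the same enzyme as your beads, so the reaction may be over before the experiment starts. Many enzymes have little affinity for what they have already converted.

If fly sirtuins keep your factor mostly deacylated, your antibody would still give a strong input band, while the bait would find few molecules it could hold. Three empty lanes would then show only that the factor binds poorly as harvested, and you might dismiss a real substrate. This probably explains weak capture with one mammalian sirtuin, though I can't say that it happens in flies.

To find out, suppress deacylation in culture, since nothing you inhibit after lysis will restore a lost group. Try 10 mM nicotinamide for 24 hours beside vehicle-treated flasks, tuning dose and time against S2 viability and the factor's abundance and acylation. To measure acylation, immunoprecipitate the factor from a parallel sample lysed with 10 mM nicotinamide and 1 µM trichostatin A, and probe for several acyl groups.

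Then run both extracts on Sir2 and tag-only beads, without added NAD⁺, and compare the fraction of input captured. If prior deacylation is hiding the interaction, that fraction should rise with treatment, which would justify a direct deacylation assay.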